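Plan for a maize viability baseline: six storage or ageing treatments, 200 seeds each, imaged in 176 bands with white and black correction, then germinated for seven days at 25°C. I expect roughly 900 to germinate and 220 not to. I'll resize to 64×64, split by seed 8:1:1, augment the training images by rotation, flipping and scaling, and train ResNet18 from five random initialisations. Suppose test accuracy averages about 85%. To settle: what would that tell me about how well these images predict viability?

With 900 of 1,120 scored seeds germinating, calling everything viable already gives 80% accuracy. The test set holds about 112 seeds, 22 of them non-viable, so 85% beats that rule by only five seeds. Sampling uncertainty is roughly ±7 percentage points, and five initialisations on one split won't reduce it. The network could reach 85% while missing 17 of the 22 non-viable seeds, or while catching most of them, and unweighted training favours the former. This figure alone therefore wouldn't establish useful prediction. I'll weight the loss by class, use stratified cross-validation by seed, and report the confusion matrix, non-viable recall and balanced accuracy, for which the always-viable rule scores 50%.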